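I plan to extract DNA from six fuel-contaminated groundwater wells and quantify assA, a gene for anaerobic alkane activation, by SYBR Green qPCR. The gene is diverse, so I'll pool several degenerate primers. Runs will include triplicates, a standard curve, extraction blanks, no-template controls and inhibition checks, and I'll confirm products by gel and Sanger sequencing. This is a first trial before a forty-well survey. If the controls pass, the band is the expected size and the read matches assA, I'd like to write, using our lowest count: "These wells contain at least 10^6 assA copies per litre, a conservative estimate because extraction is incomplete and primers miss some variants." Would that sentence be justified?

For "at least" to hold, nothing can inflate the count by more than your losses reduce it. Incomplete extraction and missed variants do push it down. Clean blanks would dispose of contamination, and your inhibition checks cover suppressed amplification.

Once the DNA is in the tube, though, the primers can land on things other than assA. A degenerate pool contains many sequences, and groundwater supplies a large, varied background for them to misprime on. SYBR Green reports all the resulting double-stranded DNA, and the standard curve converts all that fluorescence into assA copies. No-template controls can reveal primer dimers, but neither they nor a purified standard contain that background.

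Would the gel and read catch it? They would exclude a dominant, discrete wrong product. But many different products can form a faint smear that holds substantial DNA in total, while Sanger sequencing reports the dominant sequence and can look clean over a diverse background. If you excise the band, everything outside it is never sequenced, although it contributed fluorescence. These checks establish that assA was amplified without establishing its share of the signal at the threshold cycle.

Calibration can also err upwards. Variants amplify differently with pooled primers, and if your standard is served less well than the variants in the wells, you will overcount. Amplification of 1.9-fold rather than 1.8-fold per cycle produces about a fourfold difference over 25 cycles.

You therefore have unmeasured biases in both directions, and choosing the lowest well does not remove a bias shared by all six. The sentence would not be justified. Run the trial, but write: "assA was detected, with qPCR estimates of about 10^6 standard-equivalent copies per litre or higher. These may underestimate or overestimate abundance because extraction recovery, variant-dependent amplification and non-specific signal were not quantified."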